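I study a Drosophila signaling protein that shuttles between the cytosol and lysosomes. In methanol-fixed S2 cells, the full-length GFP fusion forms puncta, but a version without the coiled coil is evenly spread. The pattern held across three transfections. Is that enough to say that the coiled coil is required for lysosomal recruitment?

The requirement remains unresolved. Methanol can erase real puncta, and processing can also remove cytosolic protein so that weak targeting looks normal. Image living cells at matched, near-endogenous expression with an independent lysosome marker, avoiding saturation. Draw masks from that marker, subtract background, and divide summed lysosomal GFP by summed whole-cell GFP. Compare the deletion with full length in 20–30 cells each across transfections. A clearly lower live share would support your claim. Reports on fixation effects disagree, so check both constructs before and after methanol.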